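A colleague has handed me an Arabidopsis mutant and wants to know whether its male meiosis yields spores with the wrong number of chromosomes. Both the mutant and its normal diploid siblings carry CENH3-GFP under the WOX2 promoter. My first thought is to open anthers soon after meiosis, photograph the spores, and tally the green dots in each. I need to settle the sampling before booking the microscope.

Young microspores, tetrads and male meiocytes typically have one green dot regardless of transgenes, so I could mistake normal spores for aneuploids. It disappears at the mid-uninucleate stage, and late uninucleate counts are workable, though low. Centromeres may overlap, or the reporter may be incompletely loaded.

As this doesn't come out alike in every lab, I'll first image nontransgenic plants and reporter siblings identically across stages. I want blank controls, mostly five dots in the siblings, and never six or more. I'll compare mutant and sibling distributions at the stage that delivers that.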